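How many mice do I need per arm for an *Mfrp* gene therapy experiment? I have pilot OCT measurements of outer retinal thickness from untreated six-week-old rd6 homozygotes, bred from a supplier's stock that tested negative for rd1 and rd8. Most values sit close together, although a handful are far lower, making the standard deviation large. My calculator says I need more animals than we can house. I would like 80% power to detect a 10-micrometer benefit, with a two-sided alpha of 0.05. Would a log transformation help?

First, genotype the pilot mice and their parents for *Pde6b* rd10, because your standard deviation may describe two different diseases. Commercial rd6 stock can harbor this allele, and an exon 7 rd1 test does not detect it. Carrier pairs yield roughly one homozygote in four, and those animals have no detectable outer nuclear layer by six weeks. A transformation cannot fix that mixture, and supplying *Mfrp* would not correct their *Pde6b* defect.

1. Run a separate PCR for *Pde6b* exon 13 and read c.1678C>T by Sanger sequencing. The coding strand shows only C in noncarriers, both C and T in carriers, and only T in homozygotes.
2. Match the calls to your scans. Do not simply delete the low values. The contamination is documented in just one colony, so yours may have another cause.
3. If the low values are still unexplained, obtain approximately 30-fold genomes from affected and unaffected relatives. With mixed offspring from an affected-by-unaffected mating, look for variants homozygous in affected mice and heterozygous in the others, and also for variants heterozygous in affected mice and absent from the others. Check coding candidates first, and verify them in further animals.
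4. Produce the treatment cohort from rd6 homozygotes that lack rd1, rd8 and rd10. Swap out carriers or breed the allele away using noncarriers. Bank DNA and screen incoming mice.
5. Scan the first new litters at four and six weeks, and keep monitoring later ones. A subgroup with detached or very thin retinas warns of something the genotyping missed.
6. Estimate the standard deviation, s, from clean mice at your intended endpoint age, using one value per mouse. The number per arm is approximately 2 × (1.96 + 0.84)² × s² / d², where d is your 10 micrometers. Round up, and allow extra for small samples, injection variability and losses.

Because the requirement scales with s squared, halving the spread cuts it to about a quarter.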